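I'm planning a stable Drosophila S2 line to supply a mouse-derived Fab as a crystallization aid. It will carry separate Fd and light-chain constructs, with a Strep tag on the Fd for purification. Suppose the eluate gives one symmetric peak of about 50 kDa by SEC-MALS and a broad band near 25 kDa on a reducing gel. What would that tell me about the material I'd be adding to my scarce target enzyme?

It would tell me that I have a particle made of two chains of about 25 kDa each. It wouldn't tell me which two.

Certain humanized heavy chains are secreted as disulfide-linked homodimers in transient CHO culture, even with light chain co-transfected. Full-length heavy-chain dimers can form in a stable Drosophila line too. Most antibodies give no appreciable dimer, and for my mouse Fab this is a risk to check.

An Fd homodimer would carry my tag and fit both readings. Adding CH1 capture or a melting curve wouldn't settle things, because the dimer binds that resin and melts within the Fab range. I would have to record the result as consistent with Fab, Fd homodimer or a mixture.

To decide among them, I'll do the following:

1. I'll calculate each mature chain's mass, with the tag included and signal peptides removed, and note likely modifications, including any glycosylation.
2. I'll sum these for Fd–light and Fd–Fd, taking off about 2 Da per disulfide.
3. I'll submit a desalted aliquot for non-reduced intact LC-MS and request a search for both values. The chains have to stay linked for the spectrum to show their partners.
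4. If only Fd–light appears, I'll accept Fab within the detection limit. If Fd–Fd appears, I'll know dimer is there, though not exactly how much.
5. In that case, I'll first try a new transfection with a fivefold molar excess of light-chain DNA. That can clear a few percent of dimer from transiently expressed IgG, at some cost in yield, but it may not transfer to a Fab in a stable insect line, so I'll repeat the intact mass.

I'll commit the enzyme to crystallization trays once I have a batch showing Fd–light alone.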